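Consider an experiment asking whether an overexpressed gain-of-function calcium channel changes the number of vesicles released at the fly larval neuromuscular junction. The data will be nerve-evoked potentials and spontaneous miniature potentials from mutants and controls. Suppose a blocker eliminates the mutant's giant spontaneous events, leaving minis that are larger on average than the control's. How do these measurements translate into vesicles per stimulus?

The telling detail is that the minis are still large once the giants are gone. This can happen at these junctions with tetrodotoxin, calcium removal or chelation, and none of those treatments proves that the survivors are single vesicles.

Let q be the response to one vesicle and m the mean number released per stimulus. After correction for nonlinear summation, the mean evoked response is E = mq. Calling the mean mini A, the ordinary estimate is E/A = m(q/A), which is right only when A equals q.

If minis contain k vesicles on average, A = kq and the estimate becomes m/k. The mean mini can exceed one and a half times normal, so with unchanged quanta the shortfall can be about 40%. But large minis could instead be larger quanta, from oversized vesicles or receptor-rich sites that stimulation rarely samples. We therefore need q from evoked release itself.

Under Poisson release, the failure probability is exp(−m), so m = ln(trials/failures). At 80% failures, m is about 0.22, and the probability of exactly one vesicle, m × exp(−m), is about 0.18. Roughly nine successes in ten are then single quanta. This suggests a workable procedure, though not a proven improvement.

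1. Overlay the mini histograms to confirm enlargement.
2. In a few preparations of each genotype, stimulate without tetrodotoxin in 0.14 mM calcium, or 0.1 mM if multiquantal responses persist.
3. Read q from the first amplitude peak above the failures. If it is unclear, titrate to about 80% failures and collect about 100 successes.
4. Compute ln(trials/failures), which applies only at that calcium.

If no peak stands clear of noise, report amplitudes and failure rates without a quantal size. If q matches A, retain E/A and examine vesicle size or receptors. If q is normal and below A, describe the minis as possibly multivesicular and try E/q at working calcium.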